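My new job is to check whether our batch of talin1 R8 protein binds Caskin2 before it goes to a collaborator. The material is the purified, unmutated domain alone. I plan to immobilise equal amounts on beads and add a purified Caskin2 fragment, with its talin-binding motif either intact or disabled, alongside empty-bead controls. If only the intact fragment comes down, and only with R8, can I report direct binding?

The usual reading takes a pulldown band at face value, which fails for full-length talin1 in COS-7 overexpression experiments. There, deleting R8 increases Caskin2 recovery even though R8 is a real site. My beads, however, carry only unmutated R8. Whatever causes that gain, I have no deletion-altered talin, no other talin domains and no lysate protein to act as a bridge. The ordinary reading is right here. I will run the assay as planned and, if binding needs the motif, report it as direct and send the batch.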